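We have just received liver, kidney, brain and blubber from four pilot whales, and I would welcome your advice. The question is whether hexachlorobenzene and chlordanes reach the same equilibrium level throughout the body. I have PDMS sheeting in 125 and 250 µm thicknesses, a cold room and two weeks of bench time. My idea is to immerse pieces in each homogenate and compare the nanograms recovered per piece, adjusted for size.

Adjusting for size leaves a bias, because each piece also soaks up contaminant-laden lipid. This can add a quarter or so to a result, and uptake varies twofold or more among organs without following their fattiness. Brain, for instance, tends to give half the gain of the leaner kidney. The evidence is sparse, so measure every piece.

1. Take each piece's solvent-cleaned, dry mass, m, on a microbalance. Allow enough tissue for under 5% depletion.
2. Incubate at 4 °C. Leave blubber undisturbed for two to three days. In the other organs, reposition pieces eight to ten times daily for seven to nine days.
3. Wipe, rinse quickly with water, dry and weigh again. Divide the increase by m to get f.
4. Convert the blank-corrected amount, A, to C = A / [m(1 + Kf)]. K is the compound's lipid/PDMS partition coefficient (fallback 23), and K × C gives the lipid-based level.
5. Verify that your two thicknesses agree, and assess noise with blanks and replicates.
6. Compare each whale's organs before and after correction.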